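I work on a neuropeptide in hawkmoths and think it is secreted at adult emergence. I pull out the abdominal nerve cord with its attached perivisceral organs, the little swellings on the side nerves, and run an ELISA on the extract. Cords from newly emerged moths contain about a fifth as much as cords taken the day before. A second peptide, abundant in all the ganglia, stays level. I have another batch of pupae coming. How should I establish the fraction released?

Your result depends on whether those swellings reached the tube equally often at both stages. If they hold most of the target, snapping a few fine nerves would remove it while sparing the ganglionic peptide. Harder dissection at one stage would then look exactly like selective secretion. In crab pericardial organs, this kind of loss can imitate about 95% depletion, but you will need to determine its size in moths.

1. Double-label whole mounts for both peptides. Accept the second as a recovery control only if it occupies the same structures as the target. A mostly ganglionic signal cannot certify that the side nerves were collected.

2. Give most of your effort to inspecting every preparation before extraction. Tick off each target-rich structure, and reject incomplete cords without seeing their ELISA values. Report rejections for each stage, and express content per complete cord.

3. At a single stage, snip the swellings off some cords and compare these with whole ones. If trimming also leaves about a fifth, your existing samples cannot demonstrate depletion.

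4. Collect verified preparations immediately before and after emergence, and calculate 1 − (after / before) from those alone. Stain a few extra to see whether the terminals are still attached but emptied.

5. Bleed moths at short intervals across emergence and look for a rise in the peptide. Check that the signal co-elutes with synthetic standard on HPLC, because nonspecific material can raise the reading.

6. Multiply peak concentration by hemolymph volume, taking 1 nM as 1 pmol/ml, and ask whether the store could supply that amount. This ignores clearance, so it will not give the fraction released.

If you cannot confirm that the cords are complete, present the amounts you recovered, explain that unequal tissue loss could produce the difference, and quote no percentage.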